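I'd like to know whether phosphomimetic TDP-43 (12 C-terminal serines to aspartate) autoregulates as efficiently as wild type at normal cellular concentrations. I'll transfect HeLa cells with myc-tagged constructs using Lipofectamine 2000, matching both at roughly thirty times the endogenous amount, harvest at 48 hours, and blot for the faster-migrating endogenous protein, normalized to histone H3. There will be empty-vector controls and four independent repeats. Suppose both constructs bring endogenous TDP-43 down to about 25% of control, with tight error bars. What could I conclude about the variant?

TDP-43 autoregulates by binding the 3′ UTR of its own transcript and promoting processing that lowers protein output. That response levels off once the binding sites are occupied, and assembly through the C-terminal region, which you have mutated, helps it work.

Could thirtyfold expression hide a defect? It easily could, because the feedback normally responds to modest changes around the endogenous level. A variant several times less potent could still saturate it. The remaining 25% may largely represent untransfected cells and protein left from before repression began, which would be the same for both constructs. Tight error bars would then just show a reproducible floor.

You could conclude that the variant can repress endogenous TDP-43 when in large excess, but not that it does so as efficiently as wild type at normal concentrations. For that, use inducible, single-copy lines and titrate from below the endogenous amount to a few times above it. Plot remaining endogenous protein against measured nuclear myc-TDP-43, and compare the amounts needed for half-maximal repression.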